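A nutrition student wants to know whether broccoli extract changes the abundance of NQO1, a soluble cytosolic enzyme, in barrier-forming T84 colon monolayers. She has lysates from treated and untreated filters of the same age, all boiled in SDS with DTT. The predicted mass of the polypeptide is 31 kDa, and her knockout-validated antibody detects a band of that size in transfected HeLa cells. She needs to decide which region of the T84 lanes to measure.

The answer follows from how a band gets its position. SDS gives proteins a roughly uniform charge per unit mass, and the gel then sorts them by size. If n chains of mass m remain together, their apparent mass is approximately M = n × m.

A transfected control thus predicts the native position when n is the same in both samples. For claudins this can fail, because they form assemblies in membranes that sometimes withstand SDS. Native claudin-23 can appear near 130 kDa despite a 32 kDa monomer, suggesting an n of roughly four. With such a target, one must view the entire lane and identify the band by depletion.

Here the target is a soluble enzyme. NQO1 forms a noncovalent dimer in cells, but boiling in SDS separates its chains. Hence n = 1 in both HeLa and T84 lysates, and M = 31 kDa.

She should measure the band level with her control in an unsaturated exposure, subtract background, normalize to total lane protein, and divide the treated value by the untreated value.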